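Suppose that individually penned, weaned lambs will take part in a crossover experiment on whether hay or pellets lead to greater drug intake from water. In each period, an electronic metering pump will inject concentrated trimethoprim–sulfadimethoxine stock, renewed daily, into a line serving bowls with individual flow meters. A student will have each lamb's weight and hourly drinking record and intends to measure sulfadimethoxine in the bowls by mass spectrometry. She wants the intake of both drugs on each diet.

**1. Can the product's stated composition supply her trimethoprim values?**

No. Most trimethoprim in a pumped concentrate can fail to arrive despite near-target sulfadimethoxine, so inferred intakes may be over ten times the real ones. Precise flow meters cannot reveal this. The effect is established for one product in one lamb watering system, and she should check for it in hers. Precipitation is the leading explanation, with attachment to pipes or biofilm also possible.

**2. How should she obtain the intakes?**

She should assay both drugs in bowl water before each renewal and 1, 4, 8 and 12 hours later, comparing each with its target. For every lamb, she multiplies measured concentration by the volume drunk in each interval, sums over the day and divides by body weight. She then compares diets within lambs. An unassayed drug is reported as not determined. Trimethoprim can remain at drinking points for days, so she should also test between periods.

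**3. What should she do if trimethoprim is low?**

If it is essential, she should hold fresh stock in clean glass at barn temperature beside a fully dissolved control at drinking strength. After 12 hours, she centrifuges both and assays trimethoprim in the supernatants and in bowl water from the same batch, each against its target.

- A low control calls for checking the assay, storage and product.
- With a sound control, low stock supernatant shows loss without pipes, so she tries weaker stock or another product.
- If only the bowl is low, she checks the pump and tries cleaning the line.
- If nothing is low, she retests before renewal.

These remedies are unproven, so any change needs new assays. Even full delivery would probably add little effect, since oral trimethoprim scarcely reaches the bloodstream after weaning in lambs. Unless her question requires it, she should run the crossover with sulfadimethoxine alone at a 10% injection rate and keep sampling the bowls.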